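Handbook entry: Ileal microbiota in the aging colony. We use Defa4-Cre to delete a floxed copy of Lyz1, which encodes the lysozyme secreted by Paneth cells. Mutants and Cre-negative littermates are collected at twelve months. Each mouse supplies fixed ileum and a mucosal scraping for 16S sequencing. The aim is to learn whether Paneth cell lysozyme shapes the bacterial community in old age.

1. Check which lineages need the deleted gene. When Defa4-Cre removes Atoh1, which several secretory lineages require, aging mice lose secretory cells broadly in the small intestine, although the colon is spared. Lyz1 encodes a Paneth product and specifies no lineage, so that concern does not apply.
2. Stain the ileum for lysozyme, because deletion should be confirmed at the age of use.
3. Compare communities by genotype, accounting for cage because cagemates share microbes.
4. Interpret differences as usual, as consequences of losing Paneth cell lysozyme.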